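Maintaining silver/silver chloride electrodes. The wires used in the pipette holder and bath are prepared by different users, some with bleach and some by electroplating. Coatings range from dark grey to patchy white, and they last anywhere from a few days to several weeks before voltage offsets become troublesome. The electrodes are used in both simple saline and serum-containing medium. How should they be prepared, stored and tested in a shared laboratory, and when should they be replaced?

Adopt one method for everyone. I'd electroplate the pipette wires and use sintered Ag/AgCl pellets in the bath, since they last much longer.

Clean the silver with fine abrasive paper, then rinse with ethanol and water. Make it the positive electrode in 0.1 M KCl or HCl and pass about 1 mA per square centimetre for 30 minutes or so, until it is evenly dark grey. Fresh household bleach for 15 to 30 minutes is a good simpler alternative. Rinse thoroughly, and leave the electrical contact bare. White patches usually indicate thin or missing coating, often from grease or scraping by capillaries, so fire-polish their back ends.

After use, rinse with deionised water and store dry in the dark. Protein fouls the surface, so keep separate, dated electrodes for serum, ideally behind an agar bridge made with 150 mM KCl or saline.

Before each session, measure the pair in the same saline after ten minutes of settling. Reasonable working limits are an offset below 5 mV and drift below 1 mV over ten minutes. Keep one good pellet as a reference to identify which electrode is failing.

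Strip and rechloride wires when they fail this test or show bare silver, and routinely every week or two with heavy use. Replace them when kinked, brittle or still unstable after recoating. Keeping a few tested spares saves interrupted experiments.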